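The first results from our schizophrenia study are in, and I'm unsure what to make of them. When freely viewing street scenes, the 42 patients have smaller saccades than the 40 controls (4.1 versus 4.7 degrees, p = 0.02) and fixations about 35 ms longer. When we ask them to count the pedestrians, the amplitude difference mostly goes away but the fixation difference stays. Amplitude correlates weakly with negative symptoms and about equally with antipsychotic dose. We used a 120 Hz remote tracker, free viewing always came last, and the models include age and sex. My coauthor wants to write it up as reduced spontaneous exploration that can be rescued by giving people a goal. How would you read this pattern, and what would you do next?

I'd read this as longer fixations in patients across both tasks, plus a modest amplitude difference that may depend on the task. That fits the literature on restricted scanning in schizophrenia, but "rescued" goes beyond your design. Free viewing always came last, so patients tiring, disengaging faster or becoming harder to track could produce the same pattern. The fixation difference also persists despite the goal.

First, test the group by task interaction in a mixed model with participant and scene as random effects, including a task slope for participants. Significance in one task but not the other doesn't establish a difference between them. Look at who changes, too, because controls making smaller saccades when counting would hardly be a rescue. Then plot amplitude across trials. A gap that widens gradually suggests fatigue, whereas a step at the task switch favors your coauthor's account.

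Next, compare data loss, calibration error and precision by group and block. At 120 Hz, missed small saccades merge fixations and dropouts split them. Brief gaps can also truncate or remove large saccades, so even slight extra loss could lower patients' amplitudes. Report the group estimates and confidence intervals with and without each person's percentage of invalid samples per task as a continuous covariate, checking that the groups overlap in loss. Do this even if illness or medication causes the loss, since a truncated saccade is still measurement error. Rerun with a noise-tolerant detector such as I2MC and in a quality-matched subset. Also measure exploration directly, through spatial coverage or regions visited, since small saccades can still cover a scene, and check counting accuracy.

I wouldn't lean on either correlation. With 42 patients, each is uncertain by roughly 0.3 either way, and dose is entangled with illness severity. Report both as exploratory.

If the interaction survives, write that the amplitude difference was smaller during counting, and state the order confound prominently. If it doesn't, report the overall group effects. If an effect fades after adjusting for loss, say it can't be separated from tracking quality. It may still be real, since loss can follow illness severity. To claim rescue, run a follow-up with task order and scenes counterbalanced, ideally including free viewing, counting, then free viewing again. A gap that closes and reopens would be hard to explain by fatigue.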